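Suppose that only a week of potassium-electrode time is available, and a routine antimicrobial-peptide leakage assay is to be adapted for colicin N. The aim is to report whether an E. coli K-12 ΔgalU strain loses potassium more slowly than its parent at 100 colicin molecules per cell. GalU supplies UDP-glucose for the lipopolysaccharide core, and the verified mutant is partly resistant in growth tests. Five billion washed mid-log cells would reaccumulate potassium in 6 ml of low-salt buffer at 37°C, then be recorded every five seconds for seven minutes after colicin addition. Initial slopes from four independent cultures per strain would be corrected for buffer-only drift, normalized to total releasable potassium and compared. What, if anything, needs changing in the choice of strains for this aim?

The electrode registers potassium appearing in the buffer, so the initial slope measures net loss from the whole population. The strains are suitable if both can give a readable signal and a difference in slope would mean what the report claims.

Five billion cells, at roughly one femtolitre each and 200 mM internal potassium, hold about 1 µmol. Complete release into 6 ml would add around 170 µM, which is readily measurable in low-potassium buffer. A single open colicin channel can drain a cell, so 100 molecules per cell is a reasonable dose, and five-second sampling can follow release over minutes.

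The parent must also be accessible to the toxin. Colicin N uses the lipopolysaccharide core and OmpF, which long O-antigen chains can shield. Ordinary K-12 lacks those chains, so it is an appropriate sensitive reference.

Next, something other than colicin action could alter the mutant's slope. A truncated core might make washed cells leakier, but the buffer-only correction removes spontaneous loss. The mutant might reaccumulate less potassium and so release less per second, but normalization to total releasable potassium accounts for pool size. An empty pool could imitate complete resistance, yet the same measurement would expose it.

Conversely, a real difference could be hidden if both strains eventually emptied. Comparing initial slopes avoids that endpoint problem, and four independent cultures provide an estimate of biological variation. Partial resistance in growth tests makes slower loss plausible without guaranteeing it, so either outcome would be informative.

Finally, losing UDP-glucose affects more than the core, and an altered envelope could change OmpF abundance. This would matter for a claim that weaker lipopolysaccharide binding causes the slowing. The stated aim, however, is only whether this verified mutant loses potassium more slowly than its parent, and that answer holds whichever route is responsible. Complemented or porin-deficient strains would spend scarce electrode time on a different question.

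Nothing in the choice of strains needs changing. The ΔgalU mutant and its parent should be compared as planned.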